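It is tempting to read every tag in an RNA 5′-end library as the start of a transcript. Some, however, can derive from the reverse-transcription primer, possibly because the enzyme copies it to its end and jumps to the capture oligo. These byproducts survive selection just as true tags do.

Protein labelling can mislead too. When the target cysteine is blocked, a maleimide dye left long enough attaches to amines, yielding a fluorescent probe other than the one designed. Both preparations permit a second reaction whose product passes inspection.

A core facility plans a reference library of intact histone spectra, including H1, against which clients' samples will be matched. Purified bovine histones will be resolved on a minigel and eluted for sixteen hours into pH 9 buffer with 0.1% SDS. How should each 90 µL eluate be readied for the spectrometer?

Detergent removal usually means exposing protein to a great excess of acetone, a reagent trusted to have a single effect. Where such trust is misplaced, related forms multiply and the original dwindles. Base probably supplies the second reaction here, converting acetone into compounds that bind to histones much as stray dye binds to amines. The library would enshrine +98 Da satellites as authentic entries. Its H1 entry might also be blank, a particular hazard of acetone with these eluates.

Unlike the labelling problem, this one is not dependably cured by a shorter incubation, nor by ice. Use about 25% trichloroacetic acid, which recovers H1 in a pellet that dissolves again. Mix 30 µL of 100% (w/v) stock into the eluate, chill for 30 minutes, and centrifuge. Confine acetone to two cold rinses of the acid pellet, then air-dry for 20 minutes.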